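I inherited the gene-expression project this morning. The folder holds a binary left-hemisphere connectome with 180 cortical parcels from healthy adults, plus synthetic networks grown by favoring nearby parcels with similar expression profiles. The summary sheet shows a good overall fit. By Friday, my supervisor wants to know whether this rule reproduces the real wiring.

What does that fit actually measure? The script uses max(KS), the biggest cumulative-distribution difference over degree, clustering, betweenness and length. Nearby parcels form lots of triangles, which is probably why relocating short edges hurts that number so much. Relocating long ones, with lengths matched, hurts it less but reshuffles the hubs more. So far, then, I mainly have reassurance about local structure.

My first job is to sort the real edges at 30 and 90 mm and count what proportion of each group the model finds. I'll also count what proportion of its own edges are spurious in each group. The longest group matters most, and pooling would bury it. Next I'll calculate Spearman's correlation of degree across the 180 parcels and see how pairs of real adults compare at this atlas and density.

Before crediting genes, I'll refit with distance alone and with spatially smoothed random maps replacing expression. Those maps may fit equally well. Friday's first slide will show long-edge recovery beside the score.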